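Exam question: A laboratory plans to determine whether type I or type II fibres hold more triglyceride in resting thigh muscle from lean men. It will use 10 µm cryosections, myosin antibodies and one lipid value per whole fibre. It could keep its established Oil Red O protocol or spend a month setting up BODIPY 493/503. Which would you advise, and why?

Model answer: A comparison made through a stain can mislead if the stain treats the things compared unequally. Oil Red O appears to do so within a fibre, favouring edge over centre, possibly through membrane staining and masked droplets. It can therefore misplace both storage and depletion.

That error matters when fibres are divided into regions. Here each is measured whole, and only a ranking is wanted. The two dyes rank fibre types alike, although their absolute values differ.

The laboratory should keep Oil Red O, apply a uniform threshold, average percentage stained area for each fibre type, and compare the types within each man.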